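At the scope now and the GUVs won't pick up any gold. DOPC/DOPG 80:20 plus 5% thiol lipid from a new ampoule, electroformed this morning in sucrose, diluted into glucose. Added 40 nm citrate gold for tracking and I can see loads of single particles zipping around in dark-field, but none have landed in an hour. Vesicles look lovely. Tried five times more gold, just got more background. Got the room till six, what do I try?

Add some salt. Your 20% DOPG membranes and the citrate gold are both negative, and in nearly salt-free sugar the repulsion keeps particles from reaching the thiols. More gold won't overcome that.

1. Make NaCl at the same osmolarity as your glucose, so about 100 mM NaCl for 200 mM glucose. Gently mix one part into nine parts of a fresh vesicle sample, aiming for about 10 mM, and go back to your original gold concentration.
2. Watch for 10 to 15 minutes, focusing on the top of a vesicle. Bound particles stay on the surface and diffuse visibly more slowly, while free ones flick in and out of focus.
3. If nothing lands, try 20 and then 40 mM, in parallel chambers if you can. Back off if the spots become brighter and more orange, since that means aggregation. Salt can also make GUVs burst on bare glass, so coat the chambers with 1 mg/mL BSA for 10 minutes and rinse well, because free BSA coats the gold.
4. If salt alone fails, the thiols may have oxidized during electroformation. Start an aliquot now in 0.5 to 1 mM neutralized TCEP for 20 minutes so that it's ready. Let the vesicles settle through fresh glucose to remove most of the TCEP, then add salt and gold.
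5. While you wait, read the ampoule label. A protected thiol such as PDP binds better after that same reduction, and a maleimide lipid would be the wrong partner for bare gold.

Once you have a few particles per vesicle, gently exchange the outside solution for the same glucose and salt mix to cut the background, and start recording.

If nothing has bound by six, make the next batch positive by replacing the DOPG with DOTAP. Just dropping DOPG may not be enough, because thiol lipids such as DPSH are themselves negative. DOTAP can hold gold by itself, so include a thiol-free control if the type of anchor matters for your tracking. If you need the negative charge, use about 0.1% biotin lipid with streptavidin gold, which tolerates much more salt.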